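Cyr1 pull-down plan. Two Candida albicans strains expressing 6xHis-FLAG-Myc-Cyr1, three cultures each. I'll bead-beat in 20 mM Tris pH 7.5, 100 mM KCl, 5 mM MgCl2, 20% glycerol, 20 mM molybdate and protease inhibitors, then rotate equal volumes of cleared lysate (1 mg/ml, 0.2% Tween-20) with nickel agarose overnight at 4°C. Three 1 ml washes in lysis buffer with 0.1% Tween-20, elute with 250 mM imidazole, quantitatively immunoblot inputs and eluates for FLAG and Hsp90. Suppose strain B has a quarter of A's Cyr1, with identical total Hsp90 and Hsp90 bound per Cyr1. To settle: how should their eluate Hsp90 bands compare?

If all the eluted Hsp90 arrived on Cyr1, B would give a quarter of A's signal. That requires Hsp90 retention by other routes to be small compared with the amount bound to the bait.

Nickel purification was developed for overexpressed recombinant proteins, typically from bacteria. It relies on abundant tagged protein outcompeting and outnumbering weak binders, usually helped by high salt and some imidazole. Here the bait is a scarce signalling enzyme in a fungal lysate containing many histidine-rich proteins, and the prey is a very abundant chaperone. Overnight binding in 100 mM KCl, with no imidazole during binding or washing, allows Hsp90 to remain on the resin directly or on other captured proteins. Molybdate stabilises those client complexes too, and 250 mM imidazole releases them along with Cyr1.

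As a rough estimate, 1 mg of lysate might contain 5 to 10 µg of Hsp90 but only tens of nanograms of Cyr1, carrying at most a similar mass of Hsp90. Background retention of just 0.5% would contribute 25 to 50 ng, enough to match or exceed the specific signal. This background should be similar in both strains. If it equals A's specific signal, B/A becomes 1.25/2, or about 0.63. At five times that signal, B/A is about 0.88.

The Hsp90 bands should therefore be much closer than fourfold, and quite possibly nearly equal, while FLAG falls to about a quarter. Dividing Hsp90 by FLAG would then falsely suggest that B binds more Hsp90 per Cyr1. An untagged strain processed in parallel is needed to measure the background. Adding 10 to 20 mM imidazole during binding and washing, or using anti-FLAG capture with peptide elution, should reduce it. Only the Hsp90 signal above the untagged control should show the 4:1 ratio.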